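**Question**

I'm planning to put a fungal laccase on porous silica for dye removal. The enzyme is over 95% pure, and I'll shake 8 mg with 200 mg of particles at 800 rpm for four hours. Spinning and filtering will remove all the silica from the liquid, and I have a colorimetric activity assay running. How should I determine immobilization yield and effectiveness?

**Best answer**

People usually fret about stray particles carrying enzyme into the supernatant assay, but your separation covers that. Think instead about having to infer what was kept from what you can no longer find. Every unmeasured way of disappearing gets booked as retention. Sports scientists run into this when they score rehydration as drink minus urine: water lost in stool counts as retained, which flatters poorly absorbed drinks.

If you followed activity alone, your unmeasured exit would be enzyme that dies in solution. You would overestimate binding, then blame the silica for the poor performance of enzyme it never held. Shaking with a carrier can do this even when a carrier-free control keeps all its activity. The error can be about twofold for glycosyltransferases on cellulose. I can't say whether laccase on silica suffers too, so use a method that will tell you.

Measure both protein and activity in the starting solution (P₀, A₀) and in the supernatant plus washes (P₁, A₁). Use buffer shaken with silica as the protein blank, and make sure protein isn't precipitating or sticking to the filter. If A₁/P₁ is below A₀/P₀ by more than your replicates scatter, dissolved enzyme is being inactivated. Either way, assay the washed particles under the same conditions (A_obs) and report:

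- Yield = (P₀ − P₁)/P₀
- Effectiveness = A_obs/[(P₀ − P₁) × A₀/P₀]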